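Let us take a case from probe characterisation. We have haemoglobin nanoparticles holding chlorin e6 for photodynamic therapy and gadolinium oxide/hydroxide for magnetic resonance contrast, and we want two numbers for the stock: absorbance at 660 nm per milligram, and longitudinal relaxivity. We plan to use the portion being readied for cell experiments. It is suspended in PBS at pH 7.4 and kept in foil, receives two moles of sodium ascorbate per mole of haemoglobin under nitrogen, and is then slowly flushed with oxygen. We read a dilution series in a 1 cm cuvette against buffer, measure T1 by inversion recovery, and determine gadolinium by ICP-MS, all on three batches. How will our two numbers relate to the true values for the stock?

Your portion differs from the stock by a little ascorbate and an oxygen flush, so the question is whether either changes what you measure. Oxygen could bleach chlorin e6, but that requires light to generate singlet oxygen, and your sample is in foil. Brief exposure in the spectrophotometer should do very little. Gadolinium remains trivalent under both treatments, and a small amount of weakly binding ascorbate at pH 7.4 should not appreciably dissolve the mineral.

Ascorbate and oxygen together can also generate peroxide and oxidise haem to green products that absorb near 660 nm. However, you have only half an ascorbate per haem, some of which will be spent reducing methaemoglobin, whereas substantial ring cleavage generally needs excess reductant and prolonged incubation. Only a small fraction should be affected. Ordinary changes in haem state matter little too: at 660 nm, haem absorbs at roughly a hundred to a thousand per molar per centimetre, against tens of thousands for chlorin. At a useful photosensitiser loading, chlorin will dominate.

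For T1, dissolved oxygen is paramagnetic, and reducing methaemoglobin removes a weak relaxing agent. Even full oxygen saturation adds only roughly 0.2 to 0.4 per second, compared with several or more per second for each millimolar of gadolinium. If oxygen is similar across the dilutions, it goes into the intercept. If it is diluted along with a stock containing millimolar gadolinium, it adds roughly a few percent to the slope, and less as it escapes. Any change from methaemoglobin should be similarly small or smaller.

Both numbers should therefore represent the stock to within ordinary measurement error. Use the portion as planned, taking absorbance per milligram from the linear part of the dilution series and relaxivity from the slope of 1/T1 against ICP-MS gadolinium concentration, quoted with the field strength and temperature.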